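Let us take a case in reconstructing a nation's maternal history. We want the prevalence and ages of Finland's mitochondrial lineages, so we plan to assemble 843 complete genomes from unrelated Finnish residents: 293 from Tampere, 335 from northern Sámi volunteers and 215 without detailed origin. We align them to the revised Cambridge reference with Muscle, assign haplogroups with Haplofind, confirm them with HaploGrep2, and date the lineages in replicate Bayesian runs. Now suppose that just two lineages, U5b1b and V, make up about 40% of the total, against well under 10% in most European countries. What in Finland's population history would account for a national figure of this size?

Before reaching for a historical explanation, I want to see who contributes to that 40%. The Sámi volunteers are 335 of 843 people, or about 40% of the sample, whereas Sámi make up roughly 0.2% of Finland's population. That is around a two-hundredfold overrepresentation.

Uneven sampling would matter little if the groups had similar lineages, but U5b1b and V are precisely the two that dominate Sámi maternal ancestry, together accounting for very roughly 80%. That would give me about 270 carriers, or 32% of the whole collection, from the Sámi volunteers alone. A total of 40% means about 337 carriers, leaving around 70 among the other 508 people, or 14%. If the Sámi frequency were 90%, the remainder would be about 7%. The sample's composition is therefore enough to explain most of the excess.

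Could haplogroup misassignment contribute? It would take hundreds of wrong calls in the same direction, which is implausible with complete genomes and two classifiers. Their agreement, however, says nothing about whether the donors represent Finland.

So I don't think there is a national figure of 40% for history to explain. The number comes mainly from pooling. Founder effects and drift in a small, relatively isolated population account for the high frequency among the Sámi, while shared ancestry and gene flow plausibly leave other Finns modestly enriched, at roughly 10–15%. I would report the three sets separately, check whether the 215 of unspecified origin include northern or Sámi donors, and estimate national prevalence from regional samples weighted by population, since Tampere alone cannot capture Finland's east–west differences. I would also repeat the dating with the groups separated, because this structure can distort a single-population Bayesian model, and I would not equate a lineage's age with its arrival in Finland.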